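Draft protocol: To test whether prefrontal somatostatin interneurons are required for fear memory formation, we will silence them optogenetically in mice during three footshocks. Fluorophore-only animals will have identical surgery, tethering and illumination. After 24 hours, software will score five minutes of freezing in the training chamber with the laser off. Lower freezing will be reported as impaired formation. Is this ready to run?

Comments: Implant damage is a common worry, but both groups have the same surgery. The weak point is that the circuit runs one way during acquisition and another during assessment. When remembering depends on recreating the conditions of learning, that switch alone can suppress performance.

In the hippocampus, silencing somatostatin cells during shocks can leave a memory that surfaces when they are silenced again, probably because disinhibited neurons were recruited into it. Your light should also disinhibit principal cells, so you might report an existing memory as missing. For prefrontal cortex this is a suspicion, and results are mixed among labs in any case. Laser-off freezing alone cannot support your conclusion, so add this check before starting.

1. Record three minutes off and three on before conditioning, to see whether silencing itself causes freezing. Add an opsin group shocked without light.
2. A day after training, record two minutes off, three on and two off, with the original fibres, wavelength and power, and no shocks.
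3. Run this in both a distinctly novel chamber and the training chamber, counterbalanced. Limited evidence from cortical stimulation suggests that some manipulations restore freezing only in the latter.
4. Follow with your laser-off test.
5. Compare each group's change from the first off period to the light period. If a reversible rise depends on prior pairing, in either chamber, report that a fear memory formed.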